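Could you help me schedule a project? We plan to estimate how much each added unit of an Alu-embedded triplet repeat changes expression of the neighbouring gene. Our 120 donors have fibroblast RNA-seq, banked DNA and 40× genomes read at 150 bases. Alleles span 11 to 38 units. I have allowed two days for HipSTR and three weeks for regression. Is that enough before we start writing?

The three weeks depend on the two days, because your predictor gets harder to measure as its value rises. In any such design, errors collect at one end of the range and distort the fitted slope, however many subjects you add.

Your longest alleles leave only 36 bases of a read for anchoring, and those bases are Alu sequence. Few reads will cross them usefully, which probably explains why HipSTR often returns just the shorter allele. A donor with 11 and 38 units could enter your regression as 11 and 11, and the effect per unit would be unreliable. At this kind of locus, expect that most carriers of longer normal alleles could get a different answer from long-read amplicons, even though their alleles are shorter than a read.

I would put a block of bench work ahead of the regression. Request DNA from all 120 donors now, and assign SNP haplotypes from the genomes while you wait. Then book long-range PCR from unique flanks, a gel, and nanopore sequencing to around 3,000 reads through the repeat per donor. Fix the basecalling model for the whole project, and genotype with TRGT. Leave time for capillary sizing of a subset too, since extra reads cannot correct a consistent miscount. Start the regression once that comparison is in.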